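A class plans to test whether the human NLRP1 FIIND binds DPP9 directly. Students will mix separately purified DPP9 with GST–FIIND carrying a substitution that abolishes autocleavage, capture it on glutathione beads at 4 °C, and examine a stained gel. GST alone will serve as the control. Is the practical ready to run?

Using a pull-down as proof of success invites caution, because evidence of an early step overstates success when the intended product needs later ones. That can happen when these proteins are used to build the ternary complex. Cleaved FIIND stays assembled and supplies too little free UPA, so a convincing pull-down can end as bare DPP9 dimer in SEC–MALS. Findings vary between laboratories, and those seeking that complex should check its mass with and without separately expressed SUMO–UPA.

This class, however, needs no later step. Its FIIND is deliberately uncleavable, and the question concerns binary binding, which persists without cleavage. The beads therefore test the very thing being claimed.

Run the practical as written. Load equal amounts of bait, wash both samples identically, and read DPP9 recovered above the GST control as direct binding.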